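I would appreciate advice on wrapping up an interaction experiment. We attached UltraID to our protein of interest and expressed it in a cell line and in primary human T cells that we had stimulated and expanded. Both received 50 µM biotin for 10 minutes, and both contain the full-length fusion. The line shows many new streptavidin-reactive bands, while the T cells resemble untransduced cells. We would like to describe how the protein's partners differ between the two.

Reporting fewer partners in T cells would mistake a probable labeling failure for biology. Even a protein without stable partners should mark some bystanders. Your fusion is active in the line and present in the T cells, which points to the incubation. Such cells can require ten times the biotin for ten to a hundred times as long.

Repeat with 500 µM biotin for 16 hours at 37°C, diluting a water-based stock into their everyday medium. Avoid biotin-free preculture, which can trigger stress and inflammatory responses.

Alongside it, test 500 µM for 2 hours and 50 µM for both durations, since the best settings are not firmly known. Give the bait, a GFP-UltraID control and untransduced cells the same stimulation, and include each without extra biotin. Wash them thoroughly before lysing.

Move forward with the shortest, lowest exposure that adds clear bands unlike the GFP pattern, because long incubations can build background. Make sure viability, CD69 and cytokine release hold steady. Discuss partners once repeated pulldowns recover the known ones. Your cell line can keep its 10-minute pulse.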